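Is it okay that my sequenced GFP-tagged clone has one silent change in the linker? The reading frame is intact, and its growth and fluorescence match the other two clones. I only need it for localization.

Yes, that's fine. A silent change leaves the linker's amino acids the same, so with the frame intact you're making exactly the fusion protein you designed. Matching growth and fluorescence give you no reason to suspect an effect on expression either.

Note the change in your sequence map, freeze a stock, and go ahead with the localization. Keep the other two clones as backups.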